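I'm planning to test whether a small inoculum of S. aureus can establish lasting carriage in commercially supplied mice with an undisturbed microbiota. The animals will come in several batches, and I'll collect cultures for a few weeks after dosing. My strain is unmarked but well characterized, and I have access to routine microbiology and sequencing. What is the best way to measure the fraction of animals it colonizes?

Most people would first plate on mannitol salt agar, confirm the species and accept a matching multilocus sequence type. However, commercial mice can harbor S. aureus of that same type, ST8 included. These residents may keep your strain out, making a failed batch appear fully colonized. The evidence comes from one facility, so check your own animals.

Before dosing each batch, take nasal and fecal cultures and bank any isolates. Remove carrier cages or handle them as a separate group. Keep shams from each batch in their own cages, and verify that they stay negative.

After dosing, sequence the spa repeat region from recovered colonies, your stock and the banked residents. Picking 14 random colonies per mouse will catch a strain making up a fifth of the population about 95% of the time. A different spa type indicates another strain. If residents share your type, or a baseline is missing, use whole genomes or a validated strain-specific marker.

Report the fraction of animals with confirmed inoculum, and estimate burden as total CFU times the fraction of colonies matching.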